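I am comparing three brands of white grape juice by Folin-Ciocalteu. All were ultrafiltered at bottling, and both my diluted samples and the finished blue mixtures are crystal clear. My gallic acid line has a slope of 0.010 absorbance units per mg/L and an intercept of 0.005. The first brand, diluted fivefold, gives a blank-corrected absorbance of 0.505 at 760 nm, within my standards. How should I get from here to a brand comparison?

You can use the ordinary calculation on the readings you have. Extra care is needed with cloudy extracts, where removing particles before the reaction can discard reactive material, so those are best reacted first and filtered just before reading. Your juices are ultrafiltered products and stay clear in the assay. There are no solids to lose or to scatter light, and you need no additional filtration.

Gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept) / slope. For your first brand, that gives 5 × (0.505 − 0.005) / 0.010, or 250 mg/L.

Do the same for the other brands, with equal reaction times for samples, standards and reagent blanks. Check background colour with a sample blank lacking colour reagent, and confirm that a second dilution gives the same concentration. Measure several bottles per brand and report the mean and spread. Read the labels too, because added ascorbate or sulfite also reduces Folin reagent and could make a brand appear richer in phenolics.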